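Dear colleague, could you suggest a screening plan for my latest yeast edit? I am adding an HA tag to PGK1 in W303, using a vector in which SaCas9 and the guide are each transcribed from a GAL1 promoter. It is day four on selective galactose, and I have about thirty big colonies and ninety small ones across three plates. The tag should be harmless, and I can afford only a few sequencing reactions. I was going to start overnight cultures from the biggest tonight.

Please start from the small colonies. With GAL1 present twice, your vector can recombine internally, and the resulting colonies tend to be large and rarely edited. They have probably kept the marker while shedding editing machinery. An intact vector slows its host through nuclease production and break repair, so even a harmless tag is likelier to turn up in a small colony.

1. Mark twelve small, well-spaced colonies, write down their sizes and restreak them. Allow another day at 30°C if necessary.
2. Add four big ones if the vector is new to you, because the gap between classes needs checking for each construct.
3. Amplify across the insertion from outside the homology arms. Spend your sequencing reactions only on unambiguous positives.
4. Call the edited share of small colonies p. For 95% odds of another positive, screen ln(0.05)/ln(1 − p) more, rounding up. At 0.6, that is four.
5. Cure the plasmid and grow the clone beside W303. If it still lags, suspect a petite mutation or the tag.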